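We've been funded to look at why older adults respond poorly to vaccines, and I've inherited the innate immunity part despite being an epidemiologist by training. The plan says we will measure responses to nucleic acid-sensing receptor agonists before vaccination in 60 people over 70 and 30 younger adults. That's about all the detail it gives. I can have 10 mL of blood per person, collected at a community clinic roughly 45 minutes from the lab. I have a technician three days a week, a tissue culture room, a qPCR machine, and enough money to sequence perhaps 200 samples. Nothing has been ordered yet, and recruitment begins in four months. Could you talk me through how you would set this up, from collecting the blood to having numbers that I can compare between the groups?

I'd stimulate whole blood, measure every condition by qPCR, and sequence two samples per person. This suits a part-time technician.

Collect morning blood on the technician's days: 2 mL in EDTA for a differential count and the rest in hirudin, or lithium heparin if it passes your pilot. Avoid citrate for stimulation. Transport at room temperature and start at a fixed interval, say 90 minutes after the draw.

Prepare frozen, single-lot plates containing medium, R848 (TLR7/8, 1 µM), CpG-C (TLR9, 1 to 3 µM) and poly(I:C) (TLR3/MDA5, 20 µg/mL). Add 250 µL blood to equal medium in duplicate, incubate for six hours at 37°C, save the supernatant, and freeze cells in a blood RNA stabilizer at −80°C. Bank spare plasma.

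Order now and pilot six to eight donors, including older ones, checking doses, transport and RNA yield. Unlike R848, CpG-C can give mainly inflammatory genes and little interferon at six hours, at least in citrate blood. This varies between labs, so check it in your tubes against the same donors' PBMCs (isolated mononuclear cells). If you need interferon from CpG and get none, or poly(I:C) stays weak, consider PBMCs, which take more labor but allow batching and transfected RIG-I agonists.

Measure interferon genes (MX1, ISG15, IFIT1, CXCL10), inflammatory genes (IL1B, IL6, TNF) and two reference genes, scoring the two sets separately. Sequence unstimulated and R848 samples with globin depletion, leaving 20 spare slots. Mix ages in every batch.

Prespecify one primary outcome, such as mean interferon-gene log2 induction by R848. Compare groups by regression, adjusting for sex and batch, then cell counts. Report baselines too, since higher resting expression shrinks fold changes. You'll have 80% power for about 0.63 standard deviations.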